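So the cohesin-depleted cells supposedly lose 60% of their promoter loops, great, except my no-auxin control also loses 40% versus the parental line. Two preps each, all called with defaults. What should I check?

My bet is that much of that 40% is calling noise, since borderline loops drop in and out with depth and peaks shift between fragments. Compare the two preps of each line first: if they disagree by a similar amount, you've found your noise floor.

- Downsample to equal unique, on-target cis pairs and recall the loops.
- If you matched exact fragments, allow about 20 kb at the other end. The gain varies, so check it between preps.
- Compare normalised counts across the union of loops, using Chicdiff or DESeq2. Loops that merely missed the threshold will retain their signal.
- If both no-auxin preps really are weaker, suspect leaky degradation, common with original AID. Blot the tagged subunit against parental. Auxinole or switching to AID2 reduces leakage.
- If protein levels are normal, test a second clone, though the tag itself could impair function.

Report depletion against the same clone without auxin, using fold changes by distance.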